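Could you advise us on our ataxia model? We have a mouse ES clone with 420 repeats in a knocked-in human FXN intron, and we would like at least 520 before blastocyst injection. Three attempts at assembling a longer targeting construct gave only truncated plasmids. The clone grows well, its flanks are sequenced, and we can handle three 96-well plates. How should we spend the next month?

Spend it cutting beside the repeat you already have. Deliver wild-type Cas9 ribonucleoprotein by electroporation, aiming one guide at unique sequence about 15 bp away. The tempting D10A nickase protects flanking DNA but may leave you without any expansions. A double-strand break usually preserves FXN length and adds around 100–240 copies in about one clone in thirty. Fill all three plates, size by PCR against the parent, and verify larger alleles by long-read sequencing. This estimate is tentative and other groups have had mixed results, so check it on your first plate.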